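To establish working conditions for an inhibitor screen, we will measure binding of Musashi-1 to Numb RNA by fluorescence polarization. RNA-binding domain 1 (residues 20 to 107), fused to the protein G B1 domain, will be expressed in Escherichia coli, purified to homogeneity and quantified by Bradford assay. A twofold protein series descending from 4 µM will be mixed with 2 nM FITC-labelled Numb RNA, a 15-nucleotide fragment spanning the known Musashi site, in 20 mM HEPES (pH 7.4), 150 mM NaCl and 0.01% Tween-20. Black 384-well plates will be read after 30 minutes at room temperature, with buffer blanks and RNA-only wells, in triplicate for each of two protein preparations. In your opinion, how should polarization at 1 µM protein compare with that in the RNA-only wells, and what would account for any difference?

Polarization binding assays were developed around small fluorescent ligands binding much larger proteins, such as antibodies. They rely on a tracer that tumbles quickly when free, a dye that senses the slower motion of the complex, and a tracer concentration below the dissociation constant.

The first question is whether this small protein slows the RNA enough. The labelled 15-mer is about 5 kDa and flexible, while the fusion is roughly 17 kDa, so binding increases the mass about fourfold and stiffens the RNA. Rotational times move from a few nanoseconds or less towards roughly ten, a range to which fluorescein's 4 ns lifetime is sensitive. Local dye motion will narrow the window, but would have to uncouple the dye almost completely to erase it, which is unlikely on so short a fragment. With an affinity of roughly tens to a few hundred nanomolar, 2 nM RNA is a true tracer, and 1 µM protein should bind most of it even with a twofold Bradford error.

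The protein might also bind the fluorescein, or RNA indiscriminately. To dominate the signal, either interaction would need an affinity near 1 µM or tighter and would have to rival the cognate site. Neither domain is expected to bind fluorescein appreciably, 150 mM salt and Tween suppress weak sticking, and the fragment contains the sequence this domain recognises. A mutant RNA would document specificity, but nonspecific binding is unlikely to be the main contribution.

Polarization at 1 µM protein should therefore be clearly higher than in the RNA-only wells, by a rough estimate of several tens to 100 mP, and at or approaching the plateau. The increase reflects Musashi-1 binding the Numb site and forming a larger complex that rotates less between excitation and emission.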